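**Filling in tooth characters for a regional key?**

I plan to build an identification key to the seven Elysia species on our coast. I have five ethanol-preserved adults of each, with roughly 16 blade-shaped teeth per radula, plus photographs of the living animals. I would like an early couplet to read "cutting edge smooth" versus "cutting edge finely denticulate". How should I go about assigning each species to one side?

**Best answer**

Your couplet asks for one word about a structure that each animal has in many copies. Whenever a few copies stand for the set, presence and absence are unequally secure. One clear example establishes presence, while absence depends on everything you skipped or couldn't resolve.

Here the tempting sample is the active tooth and three unused neighbours, about a quarter of the row. Missed denticles would push a species toward "smooth", and a reader who happened to examine another tooth would go down the wrong branch.

A single Elysia radula can carry both states, and an old descending tooth can be denticulate when the active tooth is smooth. This is known from very few animals, and its frequency and cause are unknown.

So mount each radula on its side with both limbs exposed, and number the teeth outward from the active one. Use scanning electron microscopy along every fully formed, accessible edge, including the entire descending limb. Tilt before accepting an edge as smooth, and call hidden, dirty or broken edges unscorable. Record each state by position. Any species with mixed radulae should key out on both sides, described as "smooth or finely denticulate within one radula", and then be separated on characters such as tooth tip shape and dorsal sinuses.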